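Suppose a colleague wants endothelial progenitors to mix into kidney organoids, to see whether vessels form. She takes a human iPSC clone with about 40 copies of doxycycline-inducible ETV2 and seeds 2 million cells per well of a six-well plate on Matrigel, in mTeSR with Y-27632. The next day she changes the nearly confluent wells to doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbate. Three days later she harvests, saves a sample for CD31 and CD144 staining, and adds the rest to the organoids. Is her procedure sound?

Her seeding is sound, but she should change the induction medium. Her mixture is LaSR, in which a clone like this may reach only about 30% CD31+CD144+ cells. Most of what she adds would then be something other than endothelium, and poor vessel growth would say little about the organoids.

Plain DMEM/F12 gives over 95% without sorting. The Advanced version cannot stand in for it, despite the similar name. It contains insulin, and adding insulin to the plain medium lowers purity, although how much of LaSR's shortfall this explains is unknown.

She should rinse the wells 24 hours after seeding and give plain DMEM/F12 with 1 µg/mL doxycycline, without serum or growth factors. She should feed daily and harvest with Accutase at 72 hours.

Cell numbers will fall, so she should replate at about 30,000/cm² on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, and feed the next day. After two days she can stain her sample and add the expanded cells to the organoids.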